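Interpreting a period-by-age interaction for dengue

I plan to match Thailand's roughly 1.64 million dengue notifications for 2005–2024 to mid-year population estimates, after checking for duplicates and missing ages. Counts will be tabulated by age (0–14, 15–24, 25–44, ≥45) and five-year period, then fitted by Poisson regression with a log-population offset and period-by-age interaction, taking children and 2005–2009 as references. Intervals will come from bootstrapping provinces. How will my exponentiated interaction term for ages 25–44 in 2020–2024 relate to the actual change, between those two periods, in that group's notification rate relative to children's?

I'll start by counting parameters. Four age groups and four periods give sixteen cells, and the model has an intercept, three age terms, three period terms and nine interactions, also sixteen. It is saturated, so each fitted rate equals the observed count divided by its population denominator. When I take the adult-to-child log rate ratio in the last period and subtract that in the first, the intercept and main effects cancel, leaving only the interaction coefficient.

Could Thailand's ageing population distort that? The child population shrank substantially over these years, which would mislead a comparison of case shares. But the offset accounts for each group's size, with annual mid-year populations summed to give person-years for each cell. Shifts in age within a band may contribute to its rate, but they are part of the actual group rate you are asking about, so they create no mismatch.

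I also wonder about overdispersion, since dengue epidemics vary far more than Poisson counts would. That would make the model's default intervals much too narrow, but it can't move the point estimate in a saturated table, and you are already taking intervals from resampled provinces.

So the two will be exactly equal. Your exponentiated interaction is the rate at ages 25–44 divided by the rate at ages 0–14 in 2020–2024, all divided by the same ratio in 2005–2009. For illustration, if that group's rate went from 0.20 to 0.40 times the children's rate, the term would be 2, meaning that its notification rate relative to children's had doubled. That holds whether adult rates rose, children's rates fell, or both. I'd report it as a ratio of notification rate ratios, with its bootstrap interval.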